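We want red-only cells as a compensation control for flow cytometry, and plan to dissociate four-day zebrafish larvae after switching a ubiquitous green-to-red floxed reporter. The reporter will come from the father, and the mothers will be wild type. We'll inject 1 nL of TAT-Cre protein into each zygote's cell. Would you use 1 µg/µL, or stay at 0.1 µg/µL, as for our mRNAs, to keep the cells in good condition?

Green protein deposited in the egg is the familiar worry with such a control, but your wild-type mothers contribute none.

The real issue is whether a concentration can be transferred from something cells amplify to something they don't. Every transcript gives rise to many copies of its protein. Deliver the protein directly and you must probably provide that whole output yourself, so an apparently gentle dose may simply be an ineffective one.

Your lower option is 100 pg, at which TAT-Cre causes no visible recombination. You would have no red control. Splitting the difference is treacherous too, because 0.5 ng gives mostly mosaics. Pooling those would mix green cells into the sample, and any cells holding both colours could make you overestimate spillover.

Use 1 µg/µL. The protein needs about 1 ng per zygote, and at that dose around two thirds of carriers are both healthy and fully converted. Embryo health is comparable to controls, with evident toxicity only at 10 ng, so the lower concentration buys you nothing in survival.

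Dilute on ice on the morning of injection, and inject two carriers for each larva wanted. For twenty larvae, that is forty eggs from a homozygous father or eighty from a heterozygous one. Some mosaics will remain, so inspect each larva beside uninjected siblings before dissociation, and pool only those that are evenly red with no green.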